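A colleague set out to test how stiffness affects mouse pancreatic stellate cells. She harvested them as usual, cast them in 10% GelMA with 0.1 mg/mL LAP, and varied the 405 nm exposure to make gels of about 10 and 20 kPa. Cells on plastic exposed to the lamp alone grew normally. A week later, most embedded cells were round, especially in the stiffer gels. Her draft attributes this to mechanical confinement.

This pattern can arise because longer exposure both stiffens the gel and injures more cells. Her lamp control misses the injury, which requires LAP and light together and is thought to come from radicals. Before claiming confinement, she needs live/dead staining at both stiffnesses, plus gel-free wells receiving nothing, light, LAP or the combination.

The most useful revision is to repeat the casting with cells preloaded with N-acetylcysteine, a radical scavenger and glutathione precursor. She should add pH 7 stock to their medium at 5 mM, leave them for two hours at 37 °C, wash three times with PBS, and then detach, embed and cure straight away. Putting the antioxidant in the gel mixture could weaken crosslinking and alter the very stiffness she is studying.

Protected cells should become star-shaped and connected within the week, although a sizable minority may still die. She should keep unprotected gels alongside and report viability for every exposure. Confinement becomes a credible explanation only for cells shown to be alive and still round.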